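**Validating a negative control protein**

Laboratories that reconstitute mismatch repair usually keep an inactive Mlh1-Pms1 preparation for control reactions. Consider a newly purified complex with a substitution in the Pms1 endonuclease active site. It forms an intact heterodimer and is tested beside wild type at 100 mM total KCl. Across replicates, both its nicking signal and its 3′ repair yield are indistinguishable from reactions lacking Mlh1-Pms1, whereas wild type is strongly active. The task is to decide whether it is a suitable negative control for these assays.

The direction of a result determines how much further testing it needs. Apparently normal activity deserves caution, since a mutant with impaired endonuclease activation can keep pace with wild type at 100 mM KCl and fall behind at 140 mM. A protein is therefore called proficient only after repair and nicking have been compared at more than one shared salt concentration.

This preparation shows no activity above background in either assay. The buffer has plainly not rescued it, and raising the salt would add nothing to the decision. The conventional comparison is sufficient.

Confirm that equal amounts of the two complexes were used. For each assay, subtract the reading obtained without Mlh1-Pms1, then express the mutant signal as a fraction of the corrected wild-type signal. Summarize at least three independent experiments with their variation. When that fraction cannot be distinguished from zero, describe the complex as having no detectable activity under the stated conditions. It can then serve as the negative control, added at the same concentration as the active enzyme.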